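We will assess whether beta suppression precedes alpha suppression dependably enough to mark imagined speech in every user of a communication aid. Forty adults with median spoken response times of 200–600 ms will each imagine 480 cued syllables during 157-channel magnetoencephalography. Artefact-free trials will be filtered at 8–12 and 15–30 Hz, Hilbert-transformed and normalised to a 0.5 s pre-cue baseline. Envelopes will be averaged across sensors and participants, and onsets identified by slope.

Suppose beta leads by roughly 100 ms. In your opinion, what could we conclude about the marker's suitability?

The signal starts as a fall in rhythmic activity in one person on one trial, which is where an aid must detect it. Artefact rejection then removes trials that a working device would still face. Filtering spreads each fall in time, by roughly 250 ms for the narrow alpha band and 70 ms for beta. Causal filters could delay alpha enough to mimic your lead, but the usual zero-phase filters would tend to pull its apparent start earlier, so I would not blame them for it.

Baseline normalisation next discards absolute amplitude, and sensor averaging discards location. Could pooling people whose response times span 400 ms then manufacture the lag? If both bands shift together within each person and have similar shapes, both averages are blurred alike and the lag survives. Creating 100 ms would take something more, such as fast responders dominating beta while slow responders dominate alpha. Some distortion is plausible, but timing spread alone is unlikely to explain it all.

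The decisive loss is that averaging leaves behind the variation between people and trials, which is what you want to know. A similar group lead could arise if everyone had a 100 ms lead, or if thirty people led by 150 ms and ten reversed by 50 ms. Even a consistent personal average could be undetectable in use, since averaging 480 trials reduces independent noise about 22-fold. Every trial also contains a cue, which can suppress both rhythms without imagined speech.

You could conclude that beta suppression precedes alpha in the group average during this task, but not that it is a suitable marker for every user. Estimate the lag and its uncertainty for each person, then measure detection and false alarms on held-out single trials, adding rest and cue-only conditions. Report how many people reach a preset usable accuracy. Even forty successes out of forty would be compatible with failure in about 7% of similar adults, and intended users would need their own testing.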